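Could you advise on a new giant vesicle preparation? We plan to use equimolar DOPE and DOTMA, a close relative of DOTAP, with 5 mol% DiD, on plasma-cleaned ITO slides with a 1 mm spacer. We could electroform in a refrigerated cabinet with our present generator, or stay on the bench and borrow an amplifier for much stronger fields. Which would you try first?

I would look at the recipe before the equipment, because one molecule in twenty is a label. At that level a reporter is also a building material. It can move the boundary between two structures, so that a temperature suitable for the host no longer suits the blend.

This happens in DOPE/DOTAP. A similar load of aromatic dye promotes nonlamellar connections from around room temperature, probably preventing the layers from lifting apart. That mixture gives essentially no usable giant vesicles without cooling, even in stronger fields. You also have DOPE, and carbocyanines such as DiD are among the worse offenders. With DOTMA this is only a suspicion, but the amplifier could leave you wrongly convinced that your lipids cannot form giant vesicles.

Try the cabinet, aiming for a temperature where the dyed mixture is lamellar as well as fluid. Swell one chamber at 3 ± 1 °C and another at room temperature for three hours, with identical films, thermal histories and fields. Count what sediments in matched glucose after 30 minutes. If the suspicion is right, the cold chamber should do clearly better. If both are empty, raise the amplitude stepwise and repeat the pair.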